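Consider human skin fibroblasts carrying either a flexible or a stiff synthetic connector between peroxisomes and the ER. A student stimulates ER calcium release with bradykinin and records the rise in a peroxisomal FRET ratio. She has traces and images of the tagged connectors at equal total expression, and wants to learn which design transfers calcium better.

Write the rise as R = f(N, T, P, G), representing native contacts, connector on peroxisomes, peroxisome position and geometry. Swapping linkers can change T, P and G together, even at fixed expression. Therefore, match cells on peroxisomal connector fluorescence and peroxisome distance from the nucleus.

High N can mask differences, so measure D = R(flexible) − R(stiff) with and without ACBD5 depletion, including non-bridging controls to establish rescue. Estimate D(depleted) − D(intact) across independent transfections to expose that masking. Support comes from little data in another cell type, so try this at small scale first.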